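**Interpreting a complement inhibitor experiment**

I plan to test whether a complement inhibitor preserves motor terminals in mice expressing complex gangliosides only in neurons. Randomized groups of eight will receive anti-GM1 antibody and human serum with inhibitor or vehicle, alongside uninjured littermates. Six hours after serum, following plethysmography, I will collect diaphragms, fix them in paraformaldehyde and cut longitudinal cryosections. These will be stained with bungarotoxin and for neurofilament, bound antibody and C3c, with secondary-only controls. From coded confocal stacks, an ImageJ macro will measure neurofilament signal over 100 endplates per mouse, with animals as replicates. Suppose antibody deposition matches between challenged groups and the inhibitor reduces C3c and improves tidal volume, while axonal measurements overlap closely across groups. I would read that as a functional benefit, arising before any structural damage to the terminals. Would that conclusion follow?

The proposed reading combines two claims: that the inhibitor helps breathing, and that the terminals are still structurally intact. The first could be confounded by unequal antibody delivery, but matched deposition argues against that. Reduced C3c indicates that complement was inhibited, and restricting complex gangliosides to neurons makes direct glial attack unlikely. Detection antibodies might also recognize the injected anti-GM1 and mimic surviving axons, although secondary-only controls on challenged tissue would expose this.

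The second claim depends on what neurofilament represents. It is a good marker of axon shafts, where filaments are densely packed and their loss accompanies degeneration. Motor terminals are built differently. Filaments run through the incoming axon and the cores of its branches, but are sparse in the vesicle-filled regions that release transmitter. Signal over an endplate can therefore be dominated by surviving branches while the surrounding terminal is damaged. Coded stacks and automated measurement would faithfully preserve that blind spot.

Complement first attacks the membrane, creating pores that admit calcium and can cause vesicle depletion and mitochondrial swelling. Calcium also activates calpain, which degrades neurofilament, so the marker is reasonable for sufficiently severe injury. However, its loss is a downstream event, and some cleaved protein may remain immunoreactive. Because vehicle-treated mice resemble uninjured littermates, nothing here shows that the measurement detected injury at all. Impaired transmission in intact terminals, conduction block at distal nodes and unrecognized terminal damage could all give this result.

The data would support a respiratory benefit without a detectable difference in neurofilament at six hours, but there is a substantial risk that calling the terminals undamaged would be wrong. That limitation is fairly certain, although whether hidden damage exists is unknown. The one addition needed is to reserve a strip of each diaphragm in glutaraldehyde for electron microscopy of terminal membranes, vesicles and mitochondria. Only if vehicle-treated terminals also look normal there should the benefit be described as preceding detectable terminal damage.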